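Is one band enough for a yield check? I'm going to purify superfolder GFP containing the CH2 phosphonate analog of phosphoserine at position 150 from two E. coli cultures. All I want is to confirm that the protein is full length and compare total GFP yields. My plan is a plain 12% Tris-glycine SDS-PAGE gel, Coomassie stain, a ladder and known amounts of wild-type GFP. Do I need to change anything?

No, your plan is fine, and you should expect one band at the usual GFP position.

This protein needs special interpretation when you measure incorporation on a Phos-tag gel. On the 8% Wako version, the analog form is held far above the serine and phosphoserine forms, so people stop while those two are still together and score the high band. That shift comes from interaction with the Phos-tag gel. Yours is plain SDS-PAGE, where the shift disappears and the analog protein runs with ordinary GFP.

Load equal volumes of your two preparations alongside the ladder and the wild-type dilution series, and run until the dye front approaches the bottom. Check that the main band lines up with wild-type GFP, allowing for any difference in tags. Read its amount from the dilution series within the stain's linear range, divide by the volume of preparation loaded, and multiply by the total preparation volume.

The absence of a high band here says nothing against incorporation. Report the single band as total full-length GFP and compare your cultures on that basis.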